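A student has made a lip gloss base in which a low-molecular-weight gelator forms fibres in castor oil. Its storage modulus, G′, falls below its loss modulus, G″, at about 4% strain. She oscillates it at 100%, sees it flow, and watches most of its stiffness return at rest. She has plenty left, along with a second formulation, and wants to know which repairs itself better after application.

**Question 1. Does her measurement show that the gloss will heal after application?**

No. It shows healing after 100% strain, whereas wiping on a thin film imposes far more. G″ exceeding G′ indicates flow, but much of the network probably survives and reconnects. Severely broken fibres may be unable to rebuild, so a gel that seems fully healable at 100% can lose most of its stiffness after several hundred percent. The crossover cannot tell her whether this will happen.

**Question 2. What should she measure?**

Above all, she should extend the breaking strain to about 700%. She first sweeps both gels from 0.01% to 1000% at 1 Hz and selects a probe strain linear for both, usually 0.01–0.1%. On fresh material, she records a steady modulus, G′₀. She then alternates 3 minutes of breaking with 30 minutes of probing, using 100%, 200% and so on through 700%.

Because those steps accumulate damage, she also loads separate samples for 100%, 700% and the strain where recovery dropped to about half. Each gets three or four cycles of 10 minutes of breaking and 50 minutes of recovery. Probe strain and timings must match throughout. If G′ is still climbing, every run needs longer recovery.

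**Question 3. How should she judge the results?**

Percentage recovery is 100 × recovered G′ / G′₀, always using that sample's original baseline. Using the preceding cycle would make a steady decline look harmless. She should look for edge fracture or ejected gel and repeat poor recoveries with roughened plates or another gap. She then reports mild and severe values with strains and durations, giving severe recovery more weight in her choice.

Evidence for the size of this effect is limited, and 700% is only a starting upper limit. Repeat loadings will show whether it holds for her gloss.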